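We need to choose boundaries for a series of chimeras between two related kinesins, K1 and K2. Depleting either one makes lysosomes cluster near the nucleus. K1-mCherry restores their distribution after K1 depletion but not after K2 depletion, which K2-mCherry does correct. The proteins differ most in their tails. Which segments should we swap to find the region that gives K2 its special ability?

The mapping assumes that native K1 cannot replace K2, so first work out whether the data imply that.

Rescue occurs when a construct supplies at least as much function as the cell needs. The successful K1 rescue therefore says that the fusion meets the demand left by losing K1. The failure says that it falls below the demand left by losing K2. Native K1 could meet both demands, because mCherry may reduce activity or obstruct a partner. In that case, your chimeras could merely map which segment tolerates mCherry.

It follows that you should remove the tag before choosing boundaries. Give each knockdown empty vector, untagged K1 or untagged K2, using knockdown-resistant constructs with a separately produced fluorescent marker. Include the fusions, check amounts by immunoblot, and score lysosomes against both unrescued and control cells.

If untagged K1 replaces K2, this assay offers no difference to map at that dose. If it fails despite adequate expression and self-rescue, while K2 succeeds, start with reciprocal tail swaps and keep those untagged too.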